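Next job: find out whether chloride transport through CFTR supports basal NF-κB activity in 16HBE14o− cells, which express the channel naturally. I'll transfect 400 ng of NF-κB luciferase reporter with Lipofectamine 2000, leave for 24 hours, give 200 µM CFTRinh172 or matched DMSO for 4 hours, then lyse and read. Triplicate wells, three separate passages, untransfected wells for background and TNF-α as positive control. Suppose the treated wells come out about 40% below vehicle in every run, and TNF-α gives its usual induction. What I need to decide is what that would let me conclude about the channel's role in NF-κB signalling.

It would tell me that 200 µM CFTRinh172 lowers reporter output, but I couldn't conclude that chloride transport through CFTR supports NF-κB activity.

The trouble is the dose. About 10 µM is normally enough to block most CFTR current in epithelial cells, so I'd be using roughly twenty times what is needed, and probably more than will stay dissolved in medium. At high concentrations this compound can disturb mitochondria, redox balance and other channels independently of CFTR, and those disturbances can alter NF-κB or protein synthesis generally. Firefly luciferase has a half-life of roughly three hours in cells, so four hours of impaired synthesis or cell injury could readily produce a 40% fall.

My controls wouldn't distinguish these explanations. DMSO covers the solvent, TNF-α shows that the reporter responds, and an off-target effect would repeat across passages just as faithfully as a real one.

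I'll change the design to a series from about 0.3 to 20 µM, check for precipitate, and confirm channel block by short-circuit current or halide flux. I'll also include a constitutive luciferase control and a viability measurement, and run the same treatment in CFTR-knockout cells.

If NF-κB output falls selectively at concentrations that block the channel, and that response disappears without CFTR, I'll have good evidence for a role of channel activity. A fall seen only at 200 µM would point to an off-target effect.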